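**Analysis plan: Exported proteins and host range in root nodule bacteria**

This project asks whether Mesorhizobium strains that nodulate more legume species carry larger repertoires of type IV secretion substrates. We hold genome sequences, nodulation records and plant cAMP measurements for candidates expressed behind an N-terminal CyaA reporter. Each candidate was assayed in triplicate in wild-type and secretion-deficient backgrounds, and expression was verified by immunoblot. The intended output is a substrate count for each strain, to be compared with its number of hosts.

**Completing the measurements.** Counts will not be finalised until candidates have also been assayed with C-terminal CyaA, using the same promoter, backbone and controls. Despite the typical C-terminal location of secretion signals, some proteins need the reporter at that end for efficient delivery. The existing data may therefore undercount repertoires, and neither triplicates nor immunoblots would expose the loss. Calls will not be transferred within domain families, whose members can favour opposite arrangements.

**Classification.** Background will come from uninoculated and reporter-only plants. Orientations will never be averaged.

- A protein is "delivered" when either fusion reproducibly exceeds background and drops clearly in the mutant.
- It is "not detected" when both fusions are expressed and negative at the stated times, with a secretion-dependent positive control.
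- It is otherwise "inconclusive", as every current negative is.

**Comparison with host range.** Each strain will receive a lower count of delivered proteins and an upper count that adds the inconclusive ones. We will report an association only if it holds across these ranges. No correction factor will be applied, because the evidence for orientation effects covers too few proteins to supply a miss rate.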